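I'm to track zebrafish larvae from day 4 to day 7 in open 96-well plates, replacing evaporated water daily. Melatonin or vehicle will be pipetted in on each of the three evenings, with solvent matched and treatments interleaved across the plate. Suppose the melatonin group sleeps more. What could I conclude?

A solvent effect is the first objection, but the vehicle wells get the same amount.

I also notice small volumes drying and being restored, which makes any solution swing in concentration. Salt swings may explain the reportedly weaker behavior of refilled larvae, and for an untouched run I'd seal with optical film and discard wells with bubbles. But that requires wells that can stay closed, and I have to dose every evening. For such work, an open plate with daily refilling is the recommended method. To mimic a drug effect, the swings would also have to differ between my interleaved groups.

I could conclude that melatonin increases sleep relative to vehicle under these conditions. I'll keep the plates open, replace the water daily, and handle both groups identically.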